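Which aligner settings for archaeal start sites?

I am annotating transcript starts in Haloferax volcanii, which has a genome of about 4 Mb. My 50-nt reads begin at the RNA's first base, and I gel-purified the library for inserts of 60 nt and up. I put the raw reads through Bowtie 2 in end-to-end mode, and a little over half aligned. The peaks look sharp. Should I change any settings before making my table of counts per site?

Before changing settings, search the raw reads for your 3′ adapter, including any custom primer tail, and plot where it begins. A gel cut does not enforce a minimum insert size, and read-through can affect around half a library. End-to-end mode discards reads with more than a few adapter bases, so your peaks can look sharp while sites with short products go missing.

If adapter is common, clip it from the 3′ side only and realign both clipped and unclipped reads. For whatever still fails, try an exact match of the 5′ prefix, dropping one trailing base per round and retiring each read at its first match. Stop around 14–16 nt. A k-base sequence has about 2G/4^k chance hits in G bases, which for you is 0.03 at 14 nt but 0.5 at 12 nt.

Count first bases by strand, giving 1/n to each of n equally good placements, and keep a unique-only version. Above all, give full-length reads, adapter-confirmed short inserts (by length) and other rescued prefixes their own columns. They can peak at different sites, which a single total would hide.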